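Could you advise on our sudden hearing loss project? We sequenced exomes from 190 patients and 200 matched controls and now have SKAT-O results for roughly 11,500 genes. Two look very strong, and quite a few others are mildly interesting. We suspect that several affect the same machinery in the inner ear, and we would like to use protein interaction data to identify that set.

Most people would first give HotNet2 only the significant genes, but that loses power and may not run. It filters your shortlist for connected genes and rarely rescues omitted ones.

Instead, calculate Benjamini–Hochberg q-values across all genes and keep network genes with q < 0.5. If fewer than 20 pass, as is usual, use the 20 network genes with the lowest p-values regardless. Assign them heat −log p, and the others zero. Resist stretching to 50 or 100, which can make most reported genes false, and avoid unstable local false discovery rate inflections.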